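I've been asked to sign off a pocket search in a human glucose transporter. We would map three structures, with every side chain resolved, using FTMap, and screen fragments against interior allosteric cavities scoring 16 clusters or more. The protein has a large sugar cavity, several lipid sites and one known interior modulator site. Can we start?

False cavities from missing atoms are the obvious worry, but these models are complete. I'm less easy about a fixed score eliminating candidates unseen. When it reflects typical successes elsewhere, real but weaker cases vanish. Algal lipid droplet surveys can lose an abundant coat protein to an enrichment requirement, possibly because shed protein raises the controls.

Our 16 comes from soluble proteins, and might similarly make a useful cavity look worthless. It does so in GPCRs, whose interior allosteric sites bind potent ligands at 7 to 13 clusters, probably partly through competition for probes.

Since a transporter may or may not behave alike, I'll test before starting. I'll take each structure's three best FTMap hot spots and three best FTSite sites, then add cavities that reach the top three once adjacent hot spots are summed. That list should contain the known site, mapped without its ligand. Otherwise I'll admit lower ranks until it does.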